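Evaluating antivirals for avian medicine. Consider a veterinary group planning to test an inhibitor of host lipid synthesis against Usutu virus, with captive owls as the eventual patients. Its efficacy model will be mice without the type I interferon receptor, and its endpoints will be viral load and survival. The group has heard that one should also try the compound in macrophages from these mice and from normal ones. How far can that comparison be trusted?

An antiviral's activity can depend on the mouse strain supplying the cells. Trifluoperazine is active against dengue in wild-type macrophages and inactive in macrophages from receptor-deficient AG129 mice, whose survival it also fails to improve. A lipid inhibitor may or may not follow that precedent, but without the comparison, a strain-specific failure would look like any other.

The comparison is dependable for exposing a difference between the strains' cells, regardless of origin. Ascribing that difference to interferon takes receptor blockade or knockouts on a matched background. Predicting benefit in owls takes further evidence, as a compound active in normal macrophages may yet fail as a treatment.

Derive macrophages from the bone marrow of each strain, infect them, and apply compound or vehicle. Having confirmed viability and viral replication, express viral RNA and infectious titer relative to the same strain's vehicle.

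The group should accept a negative mouse result if deficient cells respond and animal exposure is sufficient. If normal cells alone respond, it should suspend judgment and move to interferon-competent avian cells.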